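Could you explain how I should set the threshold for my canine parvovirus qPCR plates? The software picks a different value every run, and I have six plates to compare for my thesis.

Set one manual threshold and apply it to all six plates, provided they used the same assay, reagents and instrument. The software recalculates its value from each plate's curves, which can shift Ct values even when the samples are identical. You can reanalyse the saved files without rerunning anything.

1. Check the baselines first. Automatic baselining is usually fine, but parvovirus-positive faeces can amplify so early that the software treats real signal as background. If a curve dips or tilts, end that well's baseline about two cycles before it starts rising. Samples with a Ct below about 10 are best diluted 1:1,000 and rerun.
2. View the curves with fluorescence on a log scale. The exponential phase is the stretch where they are straight and parallel.
3. Put the threshold near the middle of that stretch, well above the noise on your noisiest plate and below where the curves bend. On Applied Biosystems instruments this is often around 0.1 to 0.2, but other machines use different scales.
4. Turn off automatic thresholding, enter that value in every file, and check that it suits each plate. Any internal control gets its own fixed value.
5. Compare a positive control or standard shared across the plates. Agreement within about 0.5 cycles is good. Also check that the no-template controls remain negative.

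If every plate has a standard curve, compare copy numbers calculated from each plate's own curve, looking for 90 to 110% efficiency and an R² of at least 0.98. If you only have a shared control and it drifts, subtract its deviation from its six-plate mean from that plate's Cts. If nothing was shared, rerun three or four samples from each plate together to estimate the offsets.

Keep the original files, and state the threshold, baseline method, software version and any plate correction in your thesis methods.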